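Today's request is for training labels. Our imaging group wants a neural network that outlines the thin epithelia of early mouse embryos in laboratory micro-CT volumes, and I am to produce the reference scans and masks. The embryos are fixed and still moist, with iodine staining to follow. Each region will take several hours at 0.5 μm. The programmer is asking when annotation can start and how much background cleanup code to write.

A network will learn whatever is in my labels, including damage done during acquisition. These scans keep the embryo near the source for hours, and the radiant heat can soften edges, weaken the signal from single-cell sheets and make membranes cave in. I could clamp the holder harder and realign the projections, but neither prevents tissue from deforming inside it. Reflective Mylar around the tube has to be in the protocol before anyone draws a mask.

First, wherever true shape matters, I need confocal images ahead of the iodine, since even a crisp scan can show shrunken tissue. After staining, each embryo goes into a roughly 4 mm plastic straw of just-melted cocoa butter, which sets into a gentle support and stops drying.

Then comes the shield. A few close layers of Mylar must cover the specimen, where they will turn away radiant heat while letting nearly all the X-rays through. I must fasten them beyond the imaged region and rotate the stage all the way round to see that nothing catches.

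Once the mount has settled, I will take two projections at the same angle, several minutes apart. If features are still moving, I will add film or back away from the source. Regions get 0.5 μm voxels, and whole-embryo overviews get about 1.5 μm.

The programmer can hold off on cleanup code. Despite its crystals, cocoa butter gives an even background, probably because its attenuation hardly varies. Plain thresholding should provide draft masks, and we can handle bubbles or texture if any turn up. I will accept masks after checking layer sharpness and continuity, identity in histological sections, and cavity shape against confocal.

How much the wrap helps is not well established. One spare embryo, scanned shielded first so that it starts undamaged and then unshielded, will give me an idea.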